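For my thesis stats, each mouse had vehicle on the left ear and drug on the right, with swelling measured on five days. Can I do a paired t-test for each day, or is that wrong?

Pairing is right, since each mouse is its own control, but five uncorrected tests inflate your chance of a false positive and don't test whether the effect changes over time. I'd use a two-way repeated-measures ANOVA:

1. Subtract each ear's baseline thickness, if you have it.
2. Set both treatment and day as repeated factors, matched by mouse, and apply the Geisser-Greenhouse correction. If readings are missing, use a mixed-effects model so you keep those animals.
3. Report the treatment effect, which tests the overall difference, and the treatment by day interaction, which tests whether that difference varies with time.
4. For claims about particular days, run your paired t-tests with Holm correction across all five. It's the within-mouse differences that should be roughly normal.

If you only want to know whether the drug reduces swelling overall, calculating the area under the curve for each ear and doing one paired t-test is equally defensible. Choose before comparing p-values.

For the figure, show the mean drug minus vehicle difference each day with its 95% confidence interval, and give n as the number of mice. Mention that the drug always went on the right, as an examiner may ask about side bias.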